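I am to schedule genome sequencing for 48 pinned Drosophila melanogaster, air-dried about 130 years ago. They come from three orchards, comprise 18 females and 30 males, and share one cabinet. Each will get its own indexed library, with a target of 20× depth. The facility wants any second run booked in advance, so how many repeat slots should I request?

Before applying one failure rate to the lot, I should allow for these bodies coming in two sizes, both left to dry unassisted. Tissue goes on decaying while it is moist, and a bulkier piece probably stays moist longer. It can start with more DNA and finish with less that is readable, however well it is stored later.

My bulkier pieces are the females, about 1.8 mg alive against 1 mg for males. If I count them as safe and reserve slots only for the little males, I may run short exactly where I need help. Preservation appears to matter more than mass in these flies, and a single male can give a good genome at this age.

For planning, I'll assume that a third to a half of the females will be weak, making six to nine, plus a precautionary tenth of the males, making three. I'll request twelve slots, with nine pencilled in for females.

Results differ between labs, so the booking must be adjustable. I'll sequence everything shallowly first, compare insert length, mapped fraction and duplication between the sexes within each orchard, and revise the split. After the full run, the slots will go to genomes below 10× depth or 80% breadth that still have unique molecules left to read.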